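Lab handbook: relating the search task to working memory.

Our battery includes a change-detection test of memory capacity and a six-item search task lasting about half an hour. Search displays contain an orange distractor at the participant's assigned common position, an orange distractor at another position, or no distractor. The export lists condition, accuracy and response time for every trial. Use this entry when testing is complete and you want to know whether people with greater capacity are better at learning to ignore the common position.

Correlating the location benefit directly with capacity is insufficient, because the benefit partly measures how distractible someone is, and its reliability may come from very few people.

1. Keep all three conditions. From mean correct response times, compute suppression, S = rare position − common position, and capture, C = rare position − no distractor. Call capacity Y. Greater capture leaves more to suppress, so any link between C and Y can leak into S.

2. Estimate the reliability of all three measures. Average the half-score correlations over thousands of random within-condition splits, correcting with 2r/(1 + r), because each half contains only half the trials.

3. Plot odd-trial against even-trial scores. Using the minimum covariance determinant, flag people beyond a cutoff chosen beforehand, such as a squared robust distance of 13.8. Most of the reliability of S can vanish without them. Report both estimates, since extreme scores may be genuine.

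4. Before adjusting, rebuild S and C from separate sets of rare-position trials. Otherwise the same noise enters both and exaggerates their overlap.

5. Give intervals for both the raw correlation and the partial correlation, (rSY − rSC × rCY)/√[(1 − rSC²)(1 − rCY²)]. Preferably, calculate these for each posterior draw of a hierarchical model containing all three conditions, Y and correlated participant effects. Adjustment with a noisy C leaves some confounding behind.

6. Repeat the correlations without bivariate outliers. Write that capacity relates to learning only if the association survives both this and the adjustment. If adjustment removes it, state that learning and distractibility cannot be separated.

7. Compare any null result with the ceiling on the expected correlation, √(reliability of S × reliability of Y). A ceiling near zero makes the null uninformative.

The evidence comes mainly from one colour-singleton task with one frequent location, so inspect the overlap and reliability in each dataset. Extra sessions and eye tracking remain unproven remedies.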